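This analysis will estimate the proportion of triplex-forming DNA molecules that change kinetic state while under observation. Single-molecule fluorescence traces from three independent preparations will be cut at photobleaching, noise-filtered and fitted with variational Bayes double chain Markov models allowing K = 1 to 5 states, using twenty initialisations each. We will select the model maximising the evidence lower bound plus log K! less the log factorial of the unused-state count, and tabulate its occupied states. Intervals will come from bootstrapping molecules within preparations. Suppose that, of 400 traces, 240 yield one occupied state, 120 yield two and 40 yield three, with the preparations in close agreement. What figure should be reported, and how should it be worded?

The selection score adds a factorial term to the usual evidence lower bound, which raises the question of whether it manufactures extra states. The term counts equivalent relabellings of the occupied states, which a variational fit misses by settling on just one labelling, so it is an appropriate correction to the evidence. It is also small: at K = 5, occupying a second state gains only log 4, about 1.4 natural-log units. It can tip only near ties, and does so for a sound reason, so the selected counts will be used as they stand.

Each occupied hidden state represents a kinetic regime, so traces with two or three have changed regime at least once. The figure is therefore 160 of 400, or 40%, with a 95% interval of roughly 35–45%, to be replaced by the bootstrap values.

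The report will read: “Across three closely agreeing preparations, 40% of molecules (160/400) showed at least one detected change of kinetic state before photobleaching; 30% occupied two states and 10% occupied three.”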